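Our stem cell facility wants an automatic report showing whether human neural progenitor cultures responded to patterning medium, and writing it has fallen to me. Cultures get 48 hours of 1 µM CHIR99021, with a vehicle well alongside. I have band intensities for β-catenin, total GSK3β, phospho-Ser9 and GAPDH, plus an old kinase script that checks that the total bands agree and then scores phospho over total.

Reusing that script could label good cultures as misloaded and report phosphoprotein gains that never happened. CHIR99021 can lower GSK3β protein itself, which breaks the matching test and lifts the ratio by shrinking its denominator. My version will compute (target/GAPDH in treated) ÷ (target/GAPDH in vehicle) for all three targets. Passing will depend only on steady loading and a β-catenin increase beyond vehicle variation. I can't predict how far GSK3β will drop in these progenitors, if at all, so I'll check several pilot cultures before setting limits.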